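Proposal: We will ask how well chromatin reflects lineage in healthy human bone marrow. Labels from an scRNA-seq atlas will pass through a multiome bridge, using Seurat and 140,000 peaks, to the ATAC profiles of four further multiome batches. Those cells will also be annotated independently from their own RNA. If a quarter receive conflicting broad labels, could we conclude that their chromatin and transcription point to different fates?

Review: The argument treats each chromatin label as a faithful reading, yet that label is predicted from a huge number of features, few of which are seen in any one cell. When most zeros may simply be missed observations, a classifier can struggle to separate real differences from the luck of sampling. Summing related features can steady it, at some cost in detail.

Your peaks are such features, and every cell that they misclassify would count as a biological conflict. You would overestimate discordance, and might describe lineage priming where there is only classification error.

So the conclusion would not follow. In healthy marrow, gene activity scores can transfer broad labels more accurately than peaks, even though the bridge requires no shared features and Seurat's method was designed for peaks. Pooling probably removes enough noise to outweigh the loss of distal enhancers, although that explanation is untested.

Please count fragments over each gene body plus 2 kb upstream, with identical definitions and normalization for bridge and query. Keep the bridge, compute its ATAC reduction from this matrix, and project the queries into it. Then use each batch as the bridge in turn, and report how much disagreement remains with gene activity compared with peaks.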